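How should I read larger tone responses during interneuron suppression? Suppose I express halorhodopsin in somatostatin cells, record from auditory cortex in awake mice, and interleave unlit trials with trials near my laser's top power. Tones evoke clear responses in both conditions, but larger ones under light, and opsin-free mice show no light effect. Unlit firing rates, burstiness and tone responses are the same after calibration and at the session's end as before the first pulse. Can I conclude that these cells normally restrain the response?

Yes, use the ordinary comparison of lit and unlit trials. For each unit, subtract the firing just before the tone from the firing during it, separately for each condition. Then take the difference between conditions and summarize it by animal. The subtraction keeps a rise in spontaneous firing from passing as a larger tone response.

High power becomes a concern when silencing is strong enough to change the cortex itself. With halorhodopsin in awake mouse auditory cortex, sound responses can vanish and activity can stay bursty afterward, which spoils the unlit controls too. That comes from one lab and wasn't quantified. Labs' results differ, so each preparation needs checking against its own activity before any light.

Your description already includes that check. The tones still drive neurons during illumination, and all three unlit measures finish where they began. A bright beam doesn't necessarily mean excessive silencing, and you have no reason to repeat the work at lower power. If the increase survives the subtraction, conclude that somatostatin cells restrain tone responses under your conditions.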